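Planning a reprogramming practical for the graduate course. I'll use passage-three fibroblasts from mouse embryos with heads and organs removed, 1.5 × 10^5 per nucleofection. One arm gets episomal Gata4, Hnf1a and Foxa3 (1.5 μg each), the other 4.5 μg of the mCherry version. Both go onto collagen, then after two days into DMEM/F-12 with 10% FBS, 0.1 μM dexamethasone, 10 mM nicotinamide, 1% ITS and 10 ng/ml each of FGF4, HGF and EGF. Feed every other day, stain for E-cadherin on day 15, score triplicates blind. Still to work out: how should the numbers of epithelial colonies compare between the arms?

The comparison depends first on whether the factors remain present long enough to act. Common episomal vectors use EBNA-1 and oriP, a system developed in human cells that relies on host support for plasmid replication and retention. Mouse cells generally replicate these plasmids poorly, so expression may fade much as it does after ordinary transient transfection. To erase the difference between arms, however, it would have to fade before virtually any cell committed. Nucleofection delivers many copies, expression lasts for days, and early-passage embryonic fibroblasts are responsive material. The Gata4, Hnf1a and Foxa3 combination was itself developed for mouse fibroblasts. Plasmid loss should therefore limit the yield without abolishing it.

The other question is whether the control could form epithelial colonies. E-cadherin is not specific to hepatocytes, and collagen, EGF and HGF could support epithelial cells carried over from the embryos. Removing the organs and passaging three times should leave few such cells, though, and both arms would receive them equally. The medium supports hepatic cells but is unlikely to switch fibroblasts to an epithelial identity by itself. The mCherry arm also matches the total DNA dose of 4.5 μg, so nucleofection stress should be broadly comparable.

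The three-factor arm should therefore have clearly more E-cadherin-positive colonies on day 15, with the mCherry arm at or near zero. A rough planning estimate is a handful to a few tens of colonies per 150,000 nucleofected cells, against a background of unconverted fibroblasts. Students should scan whole wells and count compact clusters with staining at cell junctions, since a few sampled fields could miss every colony. The count measures epithelial conversion, and an albumin or Hnf4a co-stain would be needed to call the colonies hepatocyte-like.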